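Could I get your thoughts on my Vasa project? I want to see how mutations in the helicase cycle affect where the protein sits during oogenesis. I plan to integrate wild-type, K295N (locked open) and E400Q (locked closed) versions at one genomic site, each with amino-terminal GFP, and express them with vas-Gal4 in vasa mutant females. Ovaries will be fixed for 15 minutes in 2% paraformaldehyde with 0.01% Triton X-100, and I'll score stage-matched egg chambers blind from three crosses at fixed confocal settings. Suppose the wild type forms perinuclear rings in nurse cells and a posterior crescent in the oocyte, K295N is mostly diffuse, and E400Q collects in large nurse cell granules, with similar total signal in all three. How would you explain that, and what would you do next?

The first thing I notice is that these are GFP fusions driven through Gal4, and either a tag or excess protein can make a granule component clump or stray. But your wild type has the same tag, insertion site and driver, and it reaches both the nuage and the posterior pole, just where Vasa belongs. Total signal is similar too, so the mutants aren't simply more or less abundant. I'd attribute the differences to the mutations.

Then how does the cycle explain them? K295N disrupts the ATP-binding motif, so the protein can't close properly on RNA. Its diffuse distribution suggests that ATP-dependent RNA binding is needed to recruit or retain Vasa in nuage. E400Q can bind ATP and RNA but fails to complete hydrolysis and release, so it probably stays clamped on its partners and accumulates in large granules. Normal localisation would therefore need both binding and release, with Vasa continually passing through these structures.

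That trapping is an inference from fixed images, so I'd do photobleaching recovery in live egg chambers next. I'd expect wild-type nuage to recover readily and E400Q granules to recover slowly, with a larger immobile fraction. I'd also stain for Aub and Ago3 to see whether they are caught in those granules, and for Oskar to assess the pole plasm. Finally, egg laying, hatching and transposon RNA levels would tell you what each defect costs the germline.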